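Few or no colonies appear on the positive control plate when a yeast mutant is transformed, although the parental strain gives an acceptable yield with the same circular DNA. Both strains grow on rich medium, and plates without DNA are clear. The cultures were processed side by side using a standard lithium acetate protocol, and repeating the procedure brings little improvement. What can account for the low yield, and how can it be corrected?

The mutant most likely survives the treatment poorly, particularly the heat shock. Plate dilutions of both strains on rich medium before and after transformation. If mutant viability falls disproportionately, shorten the 42°C step to 5 to 15 minutes, omit any DMSO, and allow two hours of recovery in rich medium before washing and plating.

If survival is normal, poor competence is next. Slow growers need longer to reach log phase, so allow two full doublings and match cell numbers. Endocytosis and cell wall mutants may require electroporation or spheroplasting.

Alternatively, the mutant may not grow under selection or maintain the plasmid. Check growth on the selective medium with the missing nutrient restored or the drug omitted. Tiny colonies that fail on restreaking suggest instability, so try another replicon or an integrating vector. In pif1-m2 cells, a circle carrying a telomere seed can fail, possibly because the repeats hinder its maintenance. For that combination, try a seed-free CEN plasmid and, if it works, use it as the control for both strains.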